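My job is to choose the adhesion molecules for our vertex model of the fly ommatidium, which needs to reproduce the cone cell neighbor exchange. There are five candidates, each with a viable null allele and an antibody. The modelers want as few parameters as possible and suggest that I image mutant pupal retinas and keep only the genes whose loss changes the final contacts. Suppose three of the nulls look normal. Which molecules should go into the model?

Before cutting any of those three, I need to make mosaics and score them by which cells are mutant. A null animal contains no border between mutant and wild-type cells, so imaging more nulls cannot tell me what happens at one. Roughest shows what I could lose. Its whole-animal mutants appear to complete the cone cell exchange, yet removing it from the pair gaining contact stops a sizeable minority of clusters, and removing it from both primary pigment cells stops most. The suggested filter would throw it out.

Here is what I will do for each candidate.

1. I will induce marked clones homozygous for the allele we already have, and stain the cell outlines.
2. I will score retinas in which the wild-type clusters have completed the exchange.
3. I will record the central contact and the genotypes of six cells per cluster: the four cone cells and the two primary pigment cells around them.
4. I will classify clusters by whether the mutant cells normally lose contact, gain contact or enclose the quartet, and by whether one or both of each pair are mutant. These classes must stay apart, since even sensitive ones contain successes and pooling would dilute the failures.
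5. I will divide defective clusters by total clusters in each mixed class and compare that with the fraction where all six cells are mutant. An excess means that uniform loss conceals an effect.

I won't use the antibodies as a shortcut. Hibris and Roughest both lie at the quartet's outer edge and are undetectable between cone cells, so a blank central junction cannot exclude anything.

The modelers should know that a defect caused by a difference I impose doesn't prove that a natural adhesion difference powers the exchange. I will hand them every candidate that shows a defect in either test, along with the positions where its loss matters.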